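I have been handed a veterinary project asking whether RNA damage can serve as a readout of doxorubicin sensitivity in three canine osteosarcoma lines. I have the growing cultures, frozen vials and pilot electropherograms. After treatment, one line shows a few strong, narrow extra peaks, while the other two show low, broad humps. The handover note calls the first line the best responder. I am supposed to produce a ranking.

I can't accept that winner yet. Broad humps are what chemotherapy usually produces in clean cells. Mycoplasma can substitute sharp bands and possibly inflate the signal, so I might be ranking infection. I don't know how well this carries over to dog cells, and apoptosis or antiviral responses can also make bands. I need to check directly.

First, and above all, I'll test the three cultures used in the pilot for Mycoplasma by PCR. More replicates would simply share any infection, and intact untreated RNA wouldn't clear them.

Any positive line gets replaced, or cured and retested, then treated again. If its peaks give way to humps, infection is implicated. I'll consider specific cleavage only if they persist in clean cells.

Next I'll try 1–10 µM doxorubicin for 24–72 hours, extracting untreated controls alongside. Smearing that grows with exposure while controls stay intact argues against handling damage.

For each trace, I'll calculate the RNA disruption index as total abnormal peak area / (28S area + 18S area). I'll keep boundaries consistent, include diffuse signal between the main peaks and below 18S, and normalize to matched controls. Published values use a proprietary algorithm, so mine may differ.

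I need doses that leave more than about 5 ng/µL of RNA. Samples too degraded to score still go in the report, since omitting them would understate the effect.

I'll check fragment origin on northern blots with probes for both ends of canine 28S. Bacterial rRNAs, near 1.5 and 2.9 kilobases, could pass for fragments, although host origin wouldn't exclude an effect of infection.

Finally, I'll confirm death through counts below pretreatment numbers, failed regrowth without drug and increased sub-G1 DNA. Cells can die with little disruption, so a low index alone won't mean resistance. I'll rank only clean cultures and describe disruption as associated with death, without naming a nuclease or pathway.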